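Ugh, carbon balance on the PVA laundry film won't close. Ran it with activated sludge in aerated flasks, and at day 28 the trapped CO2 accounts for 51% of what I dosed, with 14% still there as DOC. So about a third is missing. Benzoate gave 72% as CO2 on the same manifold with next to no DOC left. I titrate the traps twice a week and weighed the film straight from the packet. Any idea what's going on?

Most of your missing third is probably biomass. Even benzoate leaves 28% unaccounted for, and carbon built into cells appears in neither the traps nor the DOC. At benzoate's CO2 yield, you'd expect about 62% from the film, so only around 11 points need further explanation. I'd check these in order:

- You probably overestimated the dose, because film from the packet often holds 5 to 10% water and its plasticisers change the carbon content. Dissolve a weighed piece, measure TOC and recalculate. This is the quickest check.
- Some PVA may be sorbed to sludge or left as gel, which filtration removes. Predissolve it next time, and compare DOC at the start and after three hours. That only catches rapid sorption, so a clean result won't rule out polymer or fragments sticking later.
- Some CO2 may remain in the liquid or be escaping. If you still have the flasks, sample them, then acidify and aerate overnight into fresh traps. A bicarbonate spike should give over 90% recovery; otherwise, check the joints and slow the air.

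To close the balance, collect the solids before acidifying, including wall growth, and measure their carbon against the blank. That captures both biomass and retained polymer. If the difference is lost in the sludge background, report 51% mineralised, 14% dissolved and the remainder unmeasured, with the figures corrected for the true dose.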